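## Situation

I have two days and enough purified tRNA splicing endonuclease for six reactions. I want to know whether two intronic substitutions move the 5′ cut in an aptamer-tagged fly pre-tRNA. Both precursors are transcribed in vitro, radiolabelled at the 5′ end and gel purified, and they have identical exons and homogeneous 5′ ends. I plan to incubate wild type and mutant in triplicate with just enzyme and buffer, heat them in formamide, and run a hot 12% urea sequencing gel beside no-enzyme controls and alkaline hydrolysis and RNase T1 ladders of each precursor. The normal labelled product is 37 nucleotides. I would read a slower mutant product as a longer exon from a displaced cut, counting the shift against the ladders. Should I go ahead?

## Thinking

The reading depends on whether anything other than added length could slow the mutant's labelled product. With a 5′ label, identical exons and homogeneous starts, cleavage at the normal position yields exactly the same 37-nucleotide molecule from both precursors. The substitutions leave with the intron, so they cannot alter that fragment's folding or mobility.

End chemistry could disturb the counting. This endonuclease is known to leave a 2′,3′-cyclic phosphate on the 5′ exon. Alkali and RNase T1 also leave cyclic or opened phosphates, making these appropriate ladders. Ring opening can change mobility slightly, but the effect should be small at this length, and both substrates receive the same treatment.

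The aptamer might retain structure and migrate anomalously. Formamide and a hot urea gel make that less likely, and each ladder comes from the precursor being measured. A product is therefore compared with a fragment of its own sequence, including any retained intronic bases. Any compression would be visible in the ladder spacing, with the T1 bands fixing the register.

A slower band could also be an intermediate cut only at the 3′ splice site. That species would carry the entire intron and map to the far junction, so it would not resemble a shift of a few nucleotides. Ligation or tailing is implausible with purified enzyme and no added nucleotides, while breaks already present or caused by the buffer would appear in the no-enzyme lanes.

Finally, the mutant might simply be cut poorly. That would leave less signal but would not create a displaced band, and the wild-type reactions establish that the enzyme works. A 12% sequencing gel should comfortably resolve single nucleotides around position 37, and the controls and ladders consume none of the scarce endonuclease.

None of these alternatives warrants changing the design. Go ahead with the six reactions as planned. A reproducible, enzyme-dependent mutant product running a few ladder steps above the normal exon can be read with high confidence as a 5′ cut displaced that far into the intron.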